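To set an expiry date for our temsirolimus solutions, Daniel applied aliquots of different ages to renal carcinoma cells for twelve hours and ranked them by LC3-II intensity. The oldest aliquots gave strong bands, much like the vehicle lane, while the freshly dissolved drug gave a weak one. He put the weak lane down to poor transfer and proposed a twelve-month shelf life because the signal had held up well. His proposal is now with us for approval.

The ranking may be upside down. A strong vehicle band in a renal carcinoma line suggests high basal autophagy. In such cells, active inhibitor can make clearance outpace formation, so the weak lane may contain the working drug, and the lanes resembling vehicle may contain spoiled drug. Approving this could leave everyone using inactive stocks.

Daniel should first establish which way fresh, trusted material moves LC3 under his conditions. That check is essential because clearance has been described in just one line at a high dose. He should run vehicle and drug, each with and without 40 µM chloroquine, normalise LC3-II to actin and check viability. If the weak band recurs and chloroquine prevents it, lysosomal clearance is the likely explanation.

He can then derive limits from at least three independent reference runs. Stored aliquots must reproduce the fall, lose it under chloroquine, and abolish phospho-S6 when given alone. Finally, partly degraded stock can still pass at a saturating dose, so the expiry date should rest on phospho-S6 dilution curves for each storage age.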